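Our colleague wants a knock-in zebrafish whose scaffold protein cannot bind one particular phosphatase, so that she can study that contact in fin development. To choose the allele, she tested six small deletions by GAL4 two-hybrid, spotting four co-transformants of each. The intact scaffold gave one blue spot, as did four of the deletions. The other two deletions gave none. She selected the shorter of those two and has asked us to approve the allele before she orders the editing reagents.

The order should wait, because neither deletion has been shown to disrupt binding. Even the intact scaffold responded in just one spot. Real interactions can register in as few as 5–20% of colonies, and at 20%, a harmless deletion gives four blank spots about 41% of the time. She could spend months raising fish whose scaffold still binds. How widespread such low rates are is unknown, so she should measure her own.

She should first patch 100 separate colonies of the intact pair, then 100 per candidate deletion, alongside the intact pair and equal numbers of both empty-vector controls. Each colony goes onto reporter and plasmid-selection plates, without pooling. After three to five days, she should count growing, blue patches among viable colonies, compare the fractions by Fisher's exact test, and repeat from a new transformation.

A suitable deletion stays at background while the intact scaffold reproducibly exceeds it. A merely reduced fraction does not establish weaker affinity. Once expression is verified and a pull-down confirms the loss, we can approve the allele.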